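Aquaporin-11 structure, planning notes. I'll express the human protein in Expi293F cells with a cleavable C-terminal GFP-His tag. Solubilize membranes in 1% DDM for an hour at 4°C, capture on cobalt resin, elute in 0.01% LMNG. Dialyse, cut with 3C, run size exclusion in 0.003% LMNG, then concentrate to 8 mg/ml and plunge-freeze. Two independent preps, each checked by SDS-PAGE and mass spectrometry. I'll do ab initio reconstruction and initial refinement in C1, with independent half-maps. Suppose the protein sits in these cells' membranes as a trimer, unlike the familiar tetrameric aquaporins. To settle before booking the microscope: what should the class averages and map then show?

Cryo-EM images record scattering from protein and its surrounding detergent, so the subunit count must come from resolved helices, not the particle outline. An aquaporin-11 subunit is about 30 kDa, giving a trimer of roughly 90 kDa, mostly buried in a micelle. That is small enough to make alignment demanding, but within reach with thin ice and a large dataset. Poor alignment would give a featureless disc, and would not turn a tetramer into three well-resolved aquaporin folds. Working in C1 also avoids imposing the answer.

Detergent could in principle alter the assembly. To change the count, however, it would have to break extensive membrane contacts and stabilize a different, uniform arrangement. DDM followed by LMNG is a mild treatment, and aquaporin oligomers generally survive such conditions. Damage would more probably appear as monomers, aggregates or a broad size-exclusion profile. A tetramer that had merely lost a subunit should look like a square with a missing corner, with neighbours related by about 90°, whereas a true trimer closes with 120° rotations. Detergent-driven rearrangement is therefore unlikely to change the expectation.

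A contaminant captured on cobalt could also supply threefold particles, but it would have to be abundant despite the gel and mass spectrometry checks, and it would lack the aquaporin fold. The GFP is cleaved before size exclusion, so it should contribute neither extra lobes nor contacts.

If the protein is trimeric in these membranes, top-view classes should show three similar lobes in a rounded triangle within a detergent belt, and side views should show a membrane-spanning helical bundle. The C1 map should contain three subunits related by approximately 120°, each with its own aquaporin helix bundle and pore pathway, and no space for a fourth. A tetramer would instead give four lobes in a square. The plan is sound for booking, and C3 can be applied once threefold symmetry has emerged unaided in both preparations.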